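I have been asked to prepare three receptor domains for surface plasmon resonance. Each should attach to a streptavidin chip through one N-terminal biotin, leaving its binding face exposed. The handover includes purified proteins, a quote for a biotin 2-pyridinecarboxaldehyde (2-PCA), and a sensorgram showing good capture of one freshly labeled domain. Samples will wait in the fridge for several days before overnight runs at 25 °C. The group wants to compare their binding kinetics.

I should try several reagents on every domain before accepting that quote. Capture shows that biotin is present, but a misplaced biotin would also bind the chip. Even 2-PCAs can leave persistent adducts at sites other than the terminus or lysines, and both placement and lifetime vary with the pairing.

1. I will confirm that the termini are free. Proline at position two would exclude 2-PCAs and triazolecarbaldehydes.

2. My panel will contain two 2-PCAs, since close analogues can differ sharply, plus a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. The last two can also label lysines.

3. Reactions will run for 23 hours at 37 °C in pH 7.5 phosphate, with 50 µM domain and 100 equivalents of reagent. Ethynylbenzaldehyde gets 10–25 equivalents to limit overlabeling.

4. I will collect intact masses, dialyze for 24 hours at 4 °C, and measure again. A 2-PCA product 18 Da heavier than the expected dehydrated form is a warning of off-target attachment.

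5. I will calculate single-label yield as singly modified intensity / summed intensity of all forms, unmodified included, and tabulate multiple additions separately.

6. If multiple additions persist, I cannot trust the single addition either, because the terminal label may have left while another stayed. I will map it by digestion and tandem mass spectrometry or abandon that pairing.

7. I will track candidates for up to a week at 4 °C and 25 °C under dialysis, since leftover reagent hides instability. Loss equals 1 − (current labeled fraction / initial labeled fraction). For protein-rich running buffer, I will add a challenge with 1,000 equivalents of dipeptide. Shifting pH between 6 and 8 is unlikely to rescue anything.

8. Each domain gets the reagent leaving the most single, terminal label at run time. They share one only if all pass.

The supporting evidence involves few proteins and short glycol payloads, so I cannot estimate my odds of trouble. I will recheck the winners with biotin attached.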